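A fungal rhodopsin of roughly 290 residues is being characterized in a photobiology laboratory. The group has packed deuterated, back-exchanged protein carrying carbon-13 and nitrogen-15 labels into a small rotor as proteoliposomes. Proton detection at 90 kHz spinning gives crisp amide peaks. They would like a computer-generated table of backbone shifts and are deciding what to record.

Backbone peaks arise when magnetization passes between carbons and an amide. The six customary 3D spectra thus identify neighbors indirectly, through matching carbons. Longer chains produce more amide overlap and accidental matches, so perhaps three quarters of this rhodopsin would remain unassigned.

More specific links must therefore be budgeted from the beginning. Add either (H)N(CA)(CO)NH with (H)N(CO)(CA)NH, which reveal adjacent nitrogens, or 4D (H)COCANH with (H)(CO)CACONH, which tie CO to CA. Expect roughly twice the coverage, then diminishing returns. This estimate is thinly supported, so compare runs using subsets of your spectra.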